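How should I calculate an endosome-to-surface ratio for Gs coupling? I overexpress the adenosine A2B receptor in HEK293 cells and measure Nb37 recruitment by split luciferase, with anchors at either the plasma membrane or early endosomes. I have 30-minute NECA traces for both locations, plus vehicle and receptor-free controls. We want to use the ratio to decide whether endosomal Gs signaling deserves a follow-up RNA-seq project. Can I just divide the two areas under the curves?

Those areas aren't yet measures of Gs. Nb37 also responds to Gq/11 activation, and A2B couples to both families. Gq/11 adds a short early burst at the surface and accounts for most of this receptor's endosomal Nb37 response, so you could build your project around the wrong pathway. Your controls miss this because the extra signal also requires agonist and receptor.

Repeat the assay for each anchor:

1. Divide the cells between 1 µM YM-254890, which blocks Gq/11, and matched 0.1% DMSO.
2. Incubate for 30 minutes at 37°C, and don't wash afterward.
3. Record a 5-minute baseline, add NECA or vehicle, and record for 30 minutes.
4. Divide each well by its mean baseline, then subtract the vehicle average from the NECA average within each pretreatment.

Overlay the full curves, then calculate your ratio from the inhibitor-treated areas. A shared correction factor won't work, because the Gq/11 fraction differs between locations. Treat even the corrected ratio as a relative index, since the two anchors may report with different efficiencies.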